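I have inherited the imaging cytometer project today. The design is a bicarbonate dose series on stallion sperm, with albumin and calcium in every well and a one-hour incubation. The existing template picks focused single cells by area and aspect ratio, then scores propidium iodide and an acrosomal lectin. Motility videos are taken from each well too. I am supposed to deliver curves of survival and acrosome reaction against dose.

A quick run of that template could put survival 20–30 points too low and total acrosome reaction too high. Motile sperm bind head to head in this medium, and selecting single-cell images discards them just as a scatter gate would. My curves might simply trace stickiness.

I need viability recorded before I break anything apart. Working in darkness at room temperature, I will give a million sperm in 1 mL of Dulbecco's PBS 1 µL of fixable red viability dye for 30 minutes, then fix in 2% paraformaldehyde and refrigerate for under six hours. Next come a wash in calcium- and magnesium-free PBS with 2 mg/mL BSA, 10 minutes in 200 µL of 1% Triton X-100, and another wash. I will resuspend in 133 µL of Accumax, label for 10 minutes with FITC-PSA at about 37.5 µg/mL, and add 200 µL more Accumax. The template must now call PSA-dim cells reacted.

I have no validation on this instrument, so I will compare dye-dim percentages with total motility. Wherever they fall more than a few points short, I will search the rejected images for clumps.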